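A hasty reader of dopamine transporter scans could pass a small-headed patient as healthy. Scaling to a standard template leaves that patient's striatum, the region scored, oversized. A fixed count of the brightest voxels then samples only its core, and binding reads high.

Replicate evolving populations can be misjudged too. Their similarity is scored as shared mutated genes over all mutated genes, so fleeting, unshared mutations make evolution look less repeatable. Both scores respond to something besides their target.

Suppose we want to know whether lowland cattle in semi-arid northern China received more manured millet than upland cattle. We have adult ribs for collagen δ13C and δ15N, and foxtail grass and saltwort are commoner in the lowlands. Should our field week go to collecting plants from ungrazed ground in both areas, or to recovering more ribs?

These herds also differ in a side trait that can move the score. Wild C4 intake corresponds to head size or fleeting mutations, and δ15N to the score, so the lowland herd could look manure-fed on weeds alone. More ribs would only sharpen that error.

Collect the plants. In this region, wild C4 herbs can average about 2.3‰ above coexisting C3 herbs, with species spanning roughly 1–5‰. Unlike the scan's geometry, this offset is inconsistent between reports and needs local measurement.

1. Calculate C4 minus C3 δ15N within each unmanured site, weighting species by likely intake.
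2. Estimate each herd's C4 fraction from δ13C.
3. Subtract the offset times the difference in fractions from the herds' δ15N gap, allowing also for different site baselines.
4. Carry the uncertainties through, and treat only a clearly positive remainder as possible manuring.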